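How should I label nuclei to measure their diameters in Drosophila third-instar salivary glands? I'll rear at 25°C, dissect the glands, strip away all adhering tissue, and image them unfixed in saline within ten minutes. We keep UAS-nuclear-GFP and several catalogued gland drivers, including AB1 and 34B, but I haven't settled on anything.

Fixation shrinkage would be most people's concern, but your glands are unfixed.

Letting one marker pick out your objects is risky when other things in the sample share it. In Listeria typing, for example, strains of different serotypes can give identical PCR bands and be counted as one. Similarly, AB1, C147, T155 and 34B leave no larvae alive when driving the death gene hid, probably through expression in vital organs. Ablation therefore calls for GawB-derived hsp70-Gal4 without heat shock, below 30°C, on moist yeast paste.

That confusion needs other tissues to be present, and your slide will hold only glands, with a harmless label. Go ahead with AB1-Gal4 crossed to UAS-nuclear-GFP. Mount the cleaned glands with a spacer so they aren't flattened, take a z-stack, and measure each nucleus at its widest plane.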